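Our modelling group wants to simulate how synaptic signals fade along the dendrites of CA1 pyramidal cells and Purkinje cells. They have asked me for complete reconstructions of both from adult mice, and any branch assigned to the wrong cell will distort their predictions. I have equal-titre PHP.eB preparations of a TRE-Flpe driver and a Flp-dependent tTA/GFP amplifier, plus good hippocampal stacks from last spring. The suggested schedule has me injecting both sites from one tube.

I need two tubes. The feedback that fills a cell depends on Flpe leak, promoter activity and genome number, all of which vary with cell type. Purkinje cells require around 30–300 times more driver than CA1, so a shared mixture would either leave the cerebellum nearly blank or tangle the hippocampal trees. Neither would give the modellers their comparison.

Both tubes will contain 3 µl of neat amplifier, 1 µl of twofold-diluted constitutive red marker and 1 µl of diluted driver. A thousandfold driver dilution gives 1:3,000 for CA1, and a tenfold dilution gives 1:30 for the cerebellum. I must not make the sparser mixture by diluting the richer one. That would preserve the ratio while lowering genomes per cell, to which activation responds nonlinearly.

Before promising dates, I will bracket CA1 with 1:1,000 and 1:10,000, and the less well established Purkinje value with 1:10 and 1:100. Three weeks after replicate 250 nl injections, I will count green cells among red targets and keep, for each site, the ratio yielding separable arbors just off centre.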